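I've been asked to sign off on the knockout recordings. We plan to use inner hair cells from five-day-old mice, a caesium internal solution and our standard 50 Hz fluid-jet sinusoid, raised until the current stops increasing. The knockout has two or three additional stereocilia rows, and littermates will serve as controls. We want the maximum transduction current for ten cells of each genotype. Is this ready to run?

The stopping rule bothers me. It assumes that a response stops growing only when nothing is left to recruit. But when a stimulus reaches a fragile object unevenly, growth can also stop because the remaining parts hardly feel it, or because breakage cancels the gains.

These knockout bundles could be such objects. Some rows will probably be underdriven, and more sinusoid can separate them before all the channels contribute. The controls should saturate properly, so I'd be shortchanging only the knockout, perhaps enough to erase a real increase.

It isn't ready, then. I'll find in pilots where the rows begin to part, stay below that amplitude, and add an offset toward the tallest row between two matching bursts. Five cycles per burst and a 100 ms step are reasonable guesses. The pilots can also settle whether the second burst should follow the step or ride on it, provided that the negative half-cycle still closes the channels.

With timing fixed for both genotypes, I'll edge the step up from a quarter of the peak drive until the second response levels off. Then I'll divide that response by the first. If the ratio exceeds one only when the step is included, I'll have evidence that our standard sinusoid leaves current unmeasured.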